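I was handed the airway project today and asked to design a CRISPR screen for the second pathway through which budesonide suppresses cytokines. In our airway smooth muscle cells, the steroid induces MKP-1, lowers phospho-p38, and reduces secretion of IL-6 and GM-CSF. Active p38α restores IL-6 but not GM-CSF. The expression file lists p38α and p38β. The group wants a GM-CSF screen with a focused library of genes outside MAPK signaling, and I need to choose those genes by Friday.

My gene list depends on GM-CSF being independent of p38, and I can't get that from this rescue. We put back p38α and presumably left p38β inhibited. IL-6 looks like a reassuring control, but it only tells me that the construct does p38α's work. If p38β maintains GM-CSF, I would be ordering a library that omits the answer. I need five things first.

1. I'll confirm which p38 proteins are present, which lose activity with budesonide, and which activity the construct returns. Our phospho-p38 blot doesn't distinguish them.

2. I'll apply two chemically unrelated inhibitors that cover those isoforms, without steroid, and verify the block. If both lower GM-CSF, the family is back under suspicion.

3. I'll knock down the glucocorticoid receptor and then, separately, MKP-1 during treatment. Weaker suppression would put GM-CSF downstream of them. That won't single out p38, since MKP-1 also acts on JNK and ERK.

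4. I'll knock down p38α and p38β individually, check that each leaves the other intact, and measure both cytokines in the same supernatants. This deserves most of my effort because it directly asks whether the isoforms have different jobs. If they do, IL-6 should follow p38α and GM-CSF should follow p38β. If neither knockdown moves GM-CSF, I'll combine them to look for redundancy.

5. If p38β is implicated, I'll express its active form under budesonide. Needing a kinase to make GM-CSF doesn't prove that the steroid works by inhibiting it.

Agreement among steps two to four would make p38β the probable route, and I'd recommend redirecting the screen budget. If a verified block of the whole family leaves GM-CSF unchanged, or restoring all the affected isoforms still fails, the proposed library makes sense. On Friday I'll report that p38α alone was insufficient and that the order should wait.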